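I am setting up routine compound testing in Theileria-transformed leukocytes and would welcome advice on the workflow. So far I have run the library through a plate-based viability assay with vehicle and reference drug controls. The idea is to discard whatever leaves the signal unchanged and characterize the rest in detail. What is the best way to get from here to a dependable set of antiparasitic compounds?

A viability signal is generated almost entirely by the leukocytes, and it reflects parasite loss only when they suffer as a result. Sometimes they do not. Cells can multiply at their usual rate for days after losing about as much parasite as buparvaquone would remove. Your first filter would permanently discard compounds that behave this way, while keeping ordinary cell poisons.

Make parasite imaging the first stage for the whole library. Start with 10 µM for 48 hours, including vehicle and buparvaquone at 50 ng/mL. Use DAPI and a parasite nuclear marker to obtain nuclei per leukocyte from at least 50 cells per condition, over three experiments. Divide each treated value by the vehicle value and subtract the result from one. Advance everything whose reduction exceeds a control-based cutoff, such as three standard deviations.

Use host numbers afterwards to separate host-sparing hits from those needing a toxicity check on uninfected cells. Then confirm at lower concentrations in an additional infected line. Host-sparing activity rests on limited culture evidence, and your paired counts will reveal whether your library contains any.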